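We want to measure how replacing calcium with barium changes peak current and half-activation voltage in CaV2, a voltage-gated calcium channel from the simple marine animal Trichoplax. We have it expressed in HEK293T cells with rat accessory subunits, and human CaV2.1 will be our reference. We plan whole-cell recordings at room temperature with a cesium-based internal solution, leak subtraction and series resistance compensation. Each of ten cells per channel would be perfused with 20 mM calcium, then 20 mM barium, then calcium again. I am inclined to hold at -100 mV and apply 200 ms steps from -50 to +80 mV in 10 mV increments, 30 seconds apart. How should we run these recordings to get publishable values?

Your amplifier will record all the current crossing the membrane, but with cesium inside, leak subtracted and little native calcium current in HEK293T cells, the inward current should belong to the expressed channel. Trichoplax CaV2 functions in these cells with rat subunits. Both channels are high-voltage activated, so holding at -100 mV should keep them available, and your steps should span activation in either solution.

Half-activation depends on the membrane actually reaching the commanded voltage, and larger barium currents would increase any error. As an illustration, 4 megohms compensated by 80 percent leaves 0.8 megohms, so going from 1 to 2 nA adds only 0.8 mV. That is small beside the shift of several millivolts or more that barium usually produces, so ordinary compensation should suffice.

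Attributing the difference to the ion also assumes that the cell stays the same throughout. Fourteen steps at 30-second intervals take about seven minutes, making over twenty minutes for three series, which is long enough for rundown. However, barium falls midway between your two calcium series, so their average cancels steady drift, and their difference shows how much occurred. But would they reveal a decline that happened only in barium? They might agree perfectly while each barium pulse reduced the next response. Since your voltages ascend, that loss would be built into the shape of the curve, affecting both numbers you want.

Reasoning identifies this blind spot, but only experimental evidence, so far limited, suggests that it matters here. Trichoplax CaV2 tends to lose barium current from one pulse to the next, although its calcium current holds steady. Even a minute at -100 mV does not prevent this, whereas a short, much more negative prepulse does. The mechanism is unexplained.

I would therefore run your three series with a 50 ms step to -200 mV directly before each depolarization, treating the human reference identically. In pilot cells, check that repeated steps to +10 mV give constant peaks in each ion with the prepulse, and monitor the seal at that extreme voltage. If both hold, I am reasonably confident in ratios and midpoint shifts measured against the bracketing calcium runs.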